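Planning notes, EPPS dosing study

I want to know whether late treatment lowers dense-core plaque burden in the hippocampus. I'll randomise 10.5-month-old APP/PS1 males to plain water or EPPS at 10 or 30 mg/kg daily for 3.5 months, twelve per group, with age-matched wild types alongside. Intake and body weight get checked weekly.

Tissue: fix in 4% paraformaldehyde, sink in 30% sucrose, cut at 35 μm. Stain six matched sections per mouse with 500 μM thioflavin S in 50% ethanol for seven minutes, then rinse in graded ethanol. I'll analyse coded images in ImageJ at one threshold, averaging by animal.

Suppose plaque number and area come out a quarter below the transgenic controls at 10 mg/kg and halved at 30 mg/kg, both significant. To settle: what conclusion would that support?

That result would support the conclusion that EPPS, started at 10.5 months, lowers hippocampal dense-core plaque burden in male APP/PS1 mice, with a larger effect at the higher dose. At 14 months, burden would be about 75% of the control value at 10 mg/kg and 50% at 30 mg/kg.

Randomisation lets me attribute the difference to treatment. Matched sections, coded images and one threshold keep the measurement even across groups, and averaging by animal gives twelve independent values per group. Number and area fall together and follow dose, while the wild types show background staining.

Could some plaques have loosened into diffuse deposits that thioflavin S barely detects? That would matter if I were claiming that total Aβ had fallen or left the brain. My endpoint is dense-core burden, though, and a plaque that has lost its core is correctly counted as one fewer dense-core plaque. The stain fits the question, so I'll report a dose-related reduction in dense-core burden relative to age-matched, untreated transgenic mice.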